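In adult cochlear-implant users passively hearing 40-Hz amplitude modulation through one apical electrode, 200 EEG trials usually reveal no cortical change response to modulation onset at depths of 25–75% of the dynamic range. Yet at 50–75% depth, most show a steady-state response, meaning neural activity locked to the modulation. Thresholds based on the change response would therefore understate encoding.

The mismatch may arise because the steady-state response follows every cycle while the change response signals only a transition. Alternatively, the change response may be buried in noise.

Either way, score both from the same trials. The steady-state response raises detection at 50–75% depth from a minority to roughly four in five users, but can be very weak in someone with clear change responses.

Implant artifact can mimic it. One workable removal recipe uses custom 262.144-kHz recording and linear interpolation from 100 µs before each pulse onset to 900 µs after. That window erases everything at 1,000 or more pulses per second. Use the mastoid opposite the implant, referenced to Cz, because same-side channels stay contaminated. Removal still fails in some users.

Check your setup in a few users:

1. Record 200 trials each at 100% and 50% depth, alternating unmodulated and loudness-balanced modulated segments of 2.048 seconds. Confirm that users hear the change.

2. Discard the 5% of trials with the largest peak-to-peak amplitudes. Test the modulated segments' complex 40-Hz Fourier coefficients with Hotelling's T² at a 0.05 significance level. For the change response, low-pass filter at 14 Hz and apply Hotelling's T² to the waveform after modulation onset.

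3. In every user, record 300 epochs of 1.024 seconds each at 34, 37, 40 and 43 Hz, using full depth. Regress unwrapped phase lag in degrees on frequency. Slope/360 gives latency in seconds. Expect 30–50 ms for neural activity and near zero for artifact.

The mismatch occurs with Cochlear Ltd devices using monopolar stimulation at 900 pulses per second. It isn't established for other brands, electrodes or rates, or in children or sleeping patients, so check there too.

At full depth with 200 trials, both responses appear about equally often. The change response remains appropriate there for showing that a change registered, though not that the modulation is tracked. It also suits testing electrode discrimination.

If your check finds a change response at 50%, test both measures at shallower depths. If it is missing and the steady-state response is absent or artifactual, the result is inconclusive, so test behaviorally. If only a neural steady-state response remains, use that, and first try reporting its shallowest significant depth as an upper bound on the threshold for encoding rather than perception.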